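A treatment can wreck most of a specimen and spare the one feature we need to detect.

Consider the detergent Empigen, often assumed to leave proteins on RNA only if they touch it directly or are crosslinked. The exon junction complex, a protein assembly deposited during splicing, locks around RNA and withstands it. Even a subunit held indirectly still pulls the RNA down.

Or consider sequencing bacteria in milk, where we first break the animal's cells and digest their DNA. Ethanol preservation ought, you might think, to expose bacterial DNA to that digestion too. Yet enough can survive for sensitive detection, and nobody knows why.

In both cases, we would reject a workable measurement by guessing. Now try this.

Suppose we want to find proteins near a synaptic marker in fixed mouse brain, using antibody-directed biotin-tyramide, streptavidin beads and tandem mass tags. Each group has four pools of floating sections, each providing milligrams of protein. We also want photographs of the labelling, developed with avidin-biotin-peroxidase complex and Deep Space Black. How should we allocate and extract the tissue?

Here the stain is the threatening treatment, like the detergent or ethanol, and covalently attached biotin is the feature that may endure. Assume it is lost, and you reserve a pool for pictures alone, widening your two-group confidence intervals by about 30%. There is one difference, however. Our tag must also be uncovered, so the extraction matters. Hot detergent probably does this by denaturing avidin.

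It takes experience with this system to know the outcome: after hot SDS lysis, these stained sections give protein abundances similar to unstained ones. So stain one pool in every group, image it without permanent mounting, and keep it as a replicate. Sonicate every pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then hold at 99 °C for an hour. Capture at 2% SDS, randomize the channels, and check that each photographed pool clusters with its unstained partners.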